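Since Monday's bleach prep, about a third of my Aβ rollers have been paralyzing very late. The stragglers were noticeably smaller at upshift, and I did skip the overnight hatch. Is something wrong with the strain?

The strain is very probably fine. Without the overnight hatch, embryos of different ages start feeding over many hours, so your small worms were most likely just younger at upshift. Paralysis timing in the inducible Aβ lines depends strongly on stage, and that spread would give you a late tail.

For the next run, I'd do the following:

- Bleach well-fed young adults, stop as soon as the bodies break up (usually about five minutes), and wash at least three times in M9.
- Hatch the eggs without food, rocking in M9 for about 20 to 24 hours at 16°C, so that they all arrest as L1s.
- Plate equal numbers on generous lawns, grow at 16°C, and upshift to 25°C at your usual stage, normally L3. Check the stage by eye and pick off any small worms beforehand.

If you can't spare the night, let adults lay for two hours and then remove them, which gives good synchrony without bleach.

If stragglers persist after proper synchronization, there are two other things to check:

- Overbleaching leaves damaged, slow-growing larvae. Many unhatched eggs are the giveaway, and a shorter exposure is the fix. A timed egg lay run alongside will tell you whether the bleach is responsible.
- Crowding, thin lawns or contamination can slow growth, in which case the small worms tend to cluster on particular plates. Use fresh plates with fewer animals.

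I'd only suspect the strain if evenly sized, correctly staged worms still paralyze late, or if nonrollers start appearing in an integrated line. At that point, thaw a fresh vial and give it two or three well-fed generations at 16°C before testing.

Treat Monday's batch as a staging failure and repeat it, since dropping the late animals after seeing their results would bias the curve.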